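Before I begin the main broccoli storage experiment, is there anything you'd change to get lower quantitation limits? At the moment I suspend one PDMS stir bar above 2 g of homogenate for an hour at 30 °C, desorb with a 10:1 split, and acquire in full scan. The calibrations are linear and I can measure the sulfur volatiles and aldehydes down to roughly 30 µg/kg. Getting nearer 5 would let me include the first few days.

Try splitless desorption first. Removing the 10:1 split should give up to roughly ten times the signal, which could get you to 5 µg/kg. Refocus on a cold trap or a cooled inlet with a Tenax liner to keep early peaks sharp, and blot condensation off the bar to prevent icing.

If you need more, or water makes splitless troublesome, use SIM or SIM/scan, which often gains another five to tenfold. Useful ions are m/z 62, 94 and 126 for dimethyl sulfide, disulfide and trisulfide, and 56 for hexanal. Keep extraction at 30 °C, since warming changes what the homogenate produces.

If the sulfur compounds still fall short, suspend a thin-film SPME device beside the bar for extra surface area, extract for up to 150 minutes and desorb them together. Gains vary between labs, so compare using spiked homogenate.

Recalibrate in matrix, checking blanks and replicate 5 µg/kg spikes, as background aldehydes may now set your limit. Also run an aged sample to check that later time points won't overload.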